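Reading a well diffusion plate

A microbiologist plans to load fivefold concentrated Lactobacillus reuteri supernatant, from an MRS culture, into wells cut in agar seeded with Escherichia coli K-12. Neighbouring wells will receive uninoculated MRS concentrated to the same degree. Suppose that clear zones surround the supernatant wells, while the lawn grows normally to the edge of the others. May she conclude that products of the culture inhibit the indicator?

Broth can mislead when supernatants are applied to mammalian cells. A few per cent of MRS halves the MTT signal of a sensitive line, so such work begins by titrating broth on each line. This assay contains only bacteria, and they grow normally beside equally concentrated MRS. The medium therefore does not account for the zones, and there is no reason to lower the dose. She should measure the zone diameters as usual and attribute the inhibition to bacterial products, including the acids formed during growth.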